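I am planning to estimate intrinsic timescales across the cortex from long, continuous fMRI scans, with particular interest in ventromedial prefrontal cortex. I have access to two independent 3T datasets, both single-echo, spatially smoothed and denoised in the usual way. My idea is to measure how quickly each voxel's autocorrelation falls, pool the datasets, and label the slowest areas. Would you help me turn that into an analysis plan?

Keep the datasets apart, because you need one to test the other. The slowest ventromedial voxels may just be the most poorly measured. Signal near the sinuses appears to carry slow noise that survives routine denoising, and pooling would preserve that bias.

Start by fitting A(t) = a·exp(−bt) + c to each autocorrelation over roughly 100 seconds of lags, extending the range if it has not leveled off. Define duration as ln[a/(0.1 − c)]/b, marking voxels with c ≥ 0.1 as never crossing the threshold.

Next comes the essential part. Map temporal signal-to-noise ratio (tSNR), which is the mean before denoising over the temporal standard deviation. In each dataset, fit duration = intercept + slope × tSNR and subtract the prediction. Correlate the leftover maps, and interpret only features they share. Even those could be artifacts of common anatomy.

Use a sensory region with good signal as a reference, and see whether the ranking survives matching on tSNR. Published findings conflict, so inspect your own slopes and repeat under different smoothing and filtering settings.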